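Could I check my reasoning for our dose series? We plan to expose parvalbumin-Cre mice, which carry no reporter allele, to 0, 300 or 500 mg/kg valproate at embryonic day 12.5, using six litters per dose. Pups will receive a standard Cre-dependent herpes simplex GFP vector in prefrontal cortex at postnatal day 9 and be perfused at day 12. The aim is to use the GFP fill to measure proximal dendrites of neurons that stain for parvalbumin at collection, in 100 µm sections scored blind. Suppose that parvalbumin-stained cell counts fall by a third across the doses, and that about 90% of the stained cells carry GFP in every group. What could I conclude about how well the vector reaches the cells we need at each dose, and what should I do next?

The main thing to test is your denominator. Cre and parvalbumin depend on the same locus, so if valproate delays or suppresses its expression, a cell could lose both its stain and its ability to switch on GFP. Coverage could then stay at 90% while many prospective parvalbumin neurons went unseen, especially in prefrontal cortex at day 12, when expression is still emerging.

That would undermine a claim about the whole lineage. However, you define your targets as neurons that stain at collection, so stained cells are the correct denominator. For every 100 in controls, about 90 are filled, and for the corresponding 67 at the top dose, about 0.9 × 67 ≈ 60 are filled. You have fewer targets and reach the same share. A Cre reporter allele would add little, since it would depend on that locus too.

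Could there be too little Cre this early, or too little time for expression? Both are reasonable worries beforehand, but 90% labelling would answer them, and three days suits the rapid, transient expression of herpes vectors. Could labelling be near a ceiling that hides differences in infectivity? It could, but you need the cells filled, and only about a tenth are missed at any dose. GFP in unstained cells is also harmless to your selection, because the stain decides inclusion.

What remains is interpretation. The lower count could reflect cell loss, delayed maturation or reduced parvalbumin. If only the most mature cells still stain after valproate, their dendrites might look normal or even larger despite a general delay.

On your supposed numbers, you can conclude with good confidence that the vector reaches the cells you need about equally well at every dose in the sampled region. Go ahead with the blinded dendrite measurements using the same vector, which I expect to serve well for proximal branches. Treat the litter as the experimental unit, and report the results as describing neurons that are parvalbumin-positive at day 12, with the fall in counts alongside and its cause left open.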